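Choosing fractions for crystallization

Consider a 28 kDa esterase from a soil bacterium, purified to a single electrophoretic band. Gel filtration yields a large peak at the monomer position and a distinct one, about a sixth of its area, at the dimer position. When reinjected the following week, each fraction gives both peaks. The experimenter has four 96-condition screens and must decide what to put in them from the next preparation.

Recombining the fractions seems reasonable, but it discards a useful difference. Peaks resolve only when exchange is slow compared with the chromatography, so each pool briefly retains its identity. One may crystallize while the other does not, and storage can erase that ability. Nor does the first trace fix the yield, since a minor dimer can overtake the monomer during several days of refrigeration.

The rule is to age first and separate last. Keep a third to a half of the preparation at 4 °C and several mg/mL, while fractionating and screening the remainder. Follow the stored portion with equal daily injections for at least three days, calculating dimer area over combined peak area. Fractionate when this levels off, or earlier if aggregation or losses appear. Omit the overlap, concentrate, and dispense immediately, giving each species all four screens at the same mass concentration and temperature. Flash-freeze any surplus without delay.

This practice rests on qualitative experience with one protein, and its advantage over a mixture is untested. The time course and paired screens show what suits a new target.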